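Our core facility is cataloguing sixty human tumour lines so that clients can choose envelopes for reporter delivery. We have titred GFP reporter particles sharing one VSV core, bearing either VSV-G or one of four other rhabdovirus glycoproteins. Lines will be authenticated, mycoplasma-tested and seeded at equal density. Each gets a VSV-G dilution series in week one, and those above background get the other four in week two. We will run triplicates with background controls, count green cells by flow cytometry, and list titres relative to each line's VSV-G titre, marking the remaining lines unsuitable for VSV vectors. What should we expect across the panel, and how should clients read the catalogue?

Most of your lines will probably turn green with VSV-G, over a wide range of titres, while the other glycoproteins should give more varied patterns. Authentication, mycoplasma testing, equal seeding and background controls deal with the usual sources of spurious differences, and dilution series should keep saturation from flattening the results.

The weakness lies in using week one to decide which lines continue. A green cell requires both successful entry and expression from the VSV core. A line with strong antiviral defences may block the core whichever envelope delivers it, and your label would then be fair. But a line could also fail because it has little accessible LDL receptor or related receptors, or handles VSV-G poorly during uptake. Another rhabdovirus glycoprotein using a different receptor might work well in that line. VSV-G's broad tropism makes such cases likely to be uncommon, but it does not guarantee that its range includes that of all four alternatives.

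Your schedule cannot distinguish these explanations, because the lines that would separate them never receive the other envelopes. You risk marking as unsuitable exactly the lines for which clients most need an alternative. Triplicates would only make that misleading negative more convincing.

The ratios have a related problem. A line barely above background with VSV-G could make a mediocre envelope look outstanding, while a highly permissive line could make a useful one look poor. For a VSV-G-negative line, no meaningful ratio exists.

I would test all five envelopes on all sixty lines, which adds little work if few fail week one. Then list absolute titres on each line, with detection limits, as the main catalogue entry. Clients can choose the stock that delivers adequately to their cells, and should read a line negative for all five as showing no detectable delivery with these particles under your conditions.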